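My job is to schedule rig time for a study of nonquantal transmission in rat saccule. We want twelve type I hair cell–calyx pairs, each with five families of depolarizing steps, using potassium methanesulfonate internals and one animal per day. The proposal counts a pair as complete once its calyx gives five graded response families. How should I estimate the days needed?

The estimate depends on what counts as success, and this definition looks only downstream, with the driving electrode right beside the detector. Such a tally can include failures, because an electrode that loses its own cell may go on stimulating the next one.

In young mouse cristae, a hair cell pipette with a failed seal evokes graded, time-locked, fast-plus-slow calyx currents, probably by expelling K+. I have to suspect that in rat saccule too. I'd overestimate our yield, book too little time, and stop with fewer than twelve real pairs.

I'll book a pilot week and validate each block the same day. The unsubtracted hair cell record must retain membrane capacity transients during ±10 mV steps around −100 mV, and show voltage-gated activation and tails in the sweeps being counted. As secondary signs of artifact, I'll look for symmetric calyx jumps at onset and offset, and an evoked time constant matching the calyx's own response to a +10 mV step. Then I'll divide twelve by the daily yield of pairs with five validated families, and book from that.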